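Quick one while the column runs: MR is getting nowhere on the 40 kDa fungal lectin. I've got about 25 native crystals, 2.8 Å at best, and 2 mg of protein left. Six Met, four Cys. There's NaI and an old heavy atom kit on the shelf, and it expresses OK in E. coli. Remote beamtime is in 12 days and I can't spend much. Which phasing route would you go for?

I'd go for NaI quick soaks on the crystals you have, and start a SeMet prep now as insurance. Iodide is free and uses no protein. SeMet is more dependable at 2.8 Å, and six Met in 40 kDa should be enough, but crystals within 12 days is tight.

Put about ten crystals into iodide. Make up fresh cryoprotectant in mother liquor with 0.25, 0.5 and 1 M NaI, soak for 30 to 60 seconds, and freeze without back-soaking. Try a poor crystal first, and if it cracks, drop to 0.1 to 0.2 M for a few minutes. Keep five natives, frozen in the same cryoprotectant, for SIRAS.

Collect at about 1.7 to 1.9 Å, where iodine gives 8 to 10 electrons of f″, with two or three attenuated 360° sweeps per crystal. Process as you go. An anomalous correlation above 30% out to about 4 Å is promising, and merging isomorphous crystals can rescue a weaker signal.

Use six more crystals on the kit, with a mercurial if any cysteines are free, and K2PtCl4 for the methionines. Try 1 to 2 mM for a few hours or 10 mM for ten minutes, back-soak, and collect just above the L3 edges, at about 1.00 Å for Hg and 1.07 Å for Pt. Both are toxic, so use the hood and declare them to the beamline.

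For SeMet, grow your usual strain in 1 to 2 L of M9 with methionine pathway inhibition, adding 60 mg/L SeMet shortly before induction. Aim for trays by day six, seeded from crushed natives, and collect at the peak near 0.979 Å. Save the 2 mg for replacement crystals. I'd skip sulfur SAD at this resolution.

Tonight, if you haven't already, try MR with a trimmed AlphaFold model, split into domains, and check for twinning. Even a weak solution can find the iodides through MR-SAD. Check the shipping deadline too, as you may really have only nine days.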